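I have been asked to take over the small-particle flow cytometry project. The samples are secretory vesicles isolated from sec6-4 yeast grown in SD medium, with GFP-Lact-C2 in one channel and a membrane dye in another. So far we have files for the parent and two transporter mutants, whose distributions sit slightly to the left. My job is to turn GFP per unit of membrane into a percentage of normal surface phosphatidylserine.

Where is zero on this axis? A buffer blank cannot tell me, because vesicles without phosphatidylserine still give probe signal. I need a fresh run that includes sec6-4 cho1Δ expressing the probe, with every strain in SD plus 1 mM ethanolamine, since the background changes with medium. From the normalized signals, I will report 100 × (mutant − cho1Δ) / (parent − cho1Δ). Limited evidence from bulk fluorescence puts the SD background as high as about two-thirds of normal. If my control confirms that on the cytometer, a slight leftward shift could represent nearly total loss.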